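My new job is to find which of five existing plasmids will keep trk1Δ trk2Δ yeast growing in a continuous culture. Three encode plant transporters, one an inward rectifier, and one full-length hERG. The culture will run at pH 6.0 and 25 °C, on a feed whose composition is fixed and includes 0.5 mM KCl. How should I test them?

The obvious test puts unlike proteins through one low concentration, where a real but slight capacity can vanish. I remember that neurons seemingly blind to a guidance protein can respond once its dose is raised fivefold.

hERG may well suffer that fate. It can rescue at 5–10 mM KCl, just under the host's own threshold, without doing so at 1 mM or less. Findings are mixed, and anyone asking whether it conducts should check with a titration.

But a hidden capacity only matters if I want to know about it. My cells must live on this feed, and a plasmid needing ten times more potassium is no use. I'll wash the strains, grow them beside empty vector in the feed itself at 25 °C, and choose by growth rate at 0.5 mM.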